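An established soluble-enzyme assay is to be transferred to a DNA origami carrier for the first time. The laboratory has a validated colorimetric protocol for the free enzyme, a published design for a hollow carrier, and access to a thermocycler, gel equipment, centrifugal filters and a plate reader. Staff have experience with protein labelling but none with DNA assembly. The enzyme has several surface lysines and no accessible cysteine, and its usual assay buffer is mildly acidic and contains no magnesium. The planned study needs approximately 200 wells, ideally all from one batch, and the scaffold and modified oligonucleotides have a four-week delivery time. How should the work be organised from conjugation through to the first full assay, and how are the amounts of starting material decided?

Run a small pilot through every step before making one production batch, and order enough for both at once. During the four-week wait, test the free enzyme with 5 to 12.5 mM magnesium chloride at its usual pH and up to pH 7. Origami generally needs magnesium and becomes less reliable below about pH 5. Also find the lowest enzyme concentration giving a dependable rate, ideally before finalising quantities.

Calculate backwards from the wells. For free conjugate, 200 wells of 100 µL at 1 nM require 20 pmol, or 30 pmol with controls and repeats. At 40% recovery, that means 75 pmol of scaffold divided by r, the rate per mole of carrier relative to free conjugate, which includes occupancy. Peroxidase can be much less active per carrier in open tubes yet faster in closed cages, and other enzymes may differ, so r must be measured. Given the delivery time, budget for a downside such as r = 0.2, or 375 pmol, and two to four times that for peroxidase with TMB. Add pilot material and order a tenfold excess of each staple. For a few nanomoles of conjugate, start with 1 mg of enzyme and 20 to 50 nmol of thiol oligo, scaling up with scaffold and capture sites.

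Couple through lysines using five- to twentyfold excess sulfo-SMCC in amine-free buffer at pH 7.2 for 30 to 60 minutes. Desalt, add freshly reduced, desalted oligo, and leave overnight at 4 °C. Purify by anion exchange, since free oligo competes for loading sites, then check by SDS-PAGE and activity. If activity suffers, reduce the crosslinker. Azide and DBCO coupling is a good alternative when intermediates need storing.

Fold 20 nM scaffold with five- to tenfold excess staples, including several capture strands per carrier, using the published ramp and screening 10 to 20 mM magnesium. Check on a cooled, magnesium-containing agarose gel, arrange electron microscopy once, and remove staples with 100 kDa filters. Load with threefold excess conjugate per site overnight at room temperature, never during the hot anneal. Remove unbound enzyme by size exclusion or PEG precipitation, as filters may retain it.

Measure r from initial rates at 0.1 to 40 times the free concentration, in your own buffer and substrate. Use that, pilot recovery and a week's storage test to size production, then pool the batch. The first assay should include free enzyme, conjugate, empty carrier and loaded carrier in identical buffer. Include a handle-free carrier taken through loading and purification to reveal enzyme carryover.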